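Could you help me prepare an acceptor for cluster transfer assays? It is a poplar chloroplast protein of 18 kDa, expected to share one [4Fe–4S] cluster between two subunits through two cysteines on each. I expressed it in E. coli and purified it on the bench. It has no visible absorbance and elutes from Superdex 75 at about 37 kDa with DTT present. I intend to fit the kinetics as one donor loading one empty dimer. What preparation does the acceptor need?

First find out whether that dimer is empty. A colorless metal such as zinc, acquired during expression or purification, can join two subunits through the cysteines meant for the cluster. DTT leaves such a bridge intact. Your assay could then be timing metal displacement, with a model that makes the acceptor twice its true size.

1. Incubate a portion overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Everything else depends on this treatment, so do not substitute a quick EDTA wash.

2. Run it and an untreated portion at equal concentrations on one calibrated column in degassed, reducing buffer. Movement to about 18 kDa implicates a metal.

3. Change the bridging cysteines to alanine and confirm folding by circular dichroism. A mutant that is monomeric with or without chelator places the bridge there. Delete any second cluster site separately to see whether the bridging site suffices.

4. Remove the chelator. Incubate the monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide, then desalt and rerun it. Look for a colored dimer beside colorless, unloaded monomer. The mutant should remain monomeric.

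5. Assay iron and acid-labile sulfide promptly, since bridging clusters can decay within hours even without oxygen. If only dimers carry cluster, clusters per dimer equal bulk iron per two subunits divided by 4f, where f is the fraction of protein in dimers. Subtract clusters at other sites.

If the results agree, use stripped monomer as your acceptor and include dimerization in the model. A dimer that withstands both mutation and verified metal removal probably has a real interface. The evidence for this artifact is narrow and the metal is inferred, so check your sample by elemental analysis before and after stripping.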